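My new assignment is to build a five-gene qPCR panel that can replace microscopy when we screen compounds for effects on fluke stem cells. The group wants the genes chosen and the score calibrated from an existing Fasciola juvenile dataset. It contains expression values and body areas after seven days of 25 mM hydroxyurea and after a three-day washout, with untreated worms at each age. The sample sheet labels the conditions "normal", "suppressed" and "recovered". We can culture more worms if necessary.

Everything downstream depends on the label "recovered", and I cannot accept it. After this exposure, worms resume growing while EdU-positive nuclei remain at roughly a seventh of the control number. Calling that full recovery could overstate labelled nuclei about sevenfold. Worse, selecting genes that rebound would favour growth and stress-relief transcripts, and my panel could report healthy stem cells in worms that have hardly any dividing.

I will work in this order.

1. I will rename those samples "washout" and stop using area as evidence of proliferation.
2. I will repeat the culture with daily drug replacement, since hydroxyurea is unstable. At both endpoints, separate treated and untreated worms will get an identical final 24-hour EdU pulse. I need this check because the failed recovery rests on little evidence, and its effect on transcripts is inferred.
3. For each gene and endpoint, I will calculate treated expression divided by age-matched untreated expression. Nanos and argonaute will show me the decrease to expect, which need not equal the decrease in nuclei.
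4. Provided EdU and the markers stay low, I will shortlist genes that fall with the markers and remain low after washout. Genes that return alone will be excluded. If labelling does recover, I will expect the shortlisted genes to follow it.
5. I will calibrate the score against measured pulse counts. If the group wants a true recovery standard, I will pilot lower doses, shorter exposures and longer washouts, choose the mildest treatment that suppresses labelling, and verify that labelling returns.
6. I will test the shortlist in worms kept without serum for seven days, where labelled nuclei should be around a fifth of the usual number. That guards against building a panel that merely detects hydroxyurea.
7. I will confirm the final five by in situ co-localisation with a neoblast marker before anyone screens compounds with them.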